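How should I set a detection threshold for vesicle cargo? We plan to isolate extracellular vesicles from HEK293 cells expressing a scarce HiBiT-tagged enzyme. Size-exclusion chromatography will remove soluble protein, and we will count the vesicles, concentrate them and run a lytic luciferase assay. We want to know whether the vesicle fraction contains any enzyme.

Best answer: Most people would worry about free enzyme, but your column addresses that.

The harder issue is that a trace ingredient arrives with a mass of other material. If the baseline lacks both, the material's effects count toward the ingredient. Bacterial geneticists meet this when the sugar used to switch on a replacement gene restores a trait by itself.

Vesicles could likewise supply light that you would call enzyme. Untagged MMLV/VSV-G virus-like particles do so in this assay, unnoticed by buffer or untransfected-medium blanks. For vesicles, it is only a suspicion.

To settle it, make three independent isolates from cells expressing the untagged enzyme, processed identically. Read them beside buffer and your samples at equal vesicle counts. Any excess of the untagged isolates over buffer is vesicle background. Set your threshold at their mean plus three standard deviations, and confirm weak positives by immunoblot.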